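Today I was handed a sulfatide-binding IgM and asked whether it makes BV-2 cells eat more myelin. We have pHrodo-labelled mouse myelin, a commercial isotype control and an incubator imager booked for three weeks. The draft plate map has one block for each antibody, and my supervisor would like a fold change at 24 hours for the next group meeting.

I first need to settle what "more" means. It means more than the cells would eat without antibody, and this map cannot tell me that. Control IgM can drag the 24-hour signal below baseline. If it removed a quarter, a useless antibody would look about a third better. The essential addition is a vehicle block containing cells, myelin and antibody buffer.

1. I will put test (T), isotype (C) and vehicle (V) on every plate, with preservatives removed and buffers matched. Spare wells get both antibodies at 20 and 80 µg/mL.
2. I will include 0.5% serum that has not been heat-inactivated, since enhancement can depend on complement.
3. I will image every two hours for 24 hours, subtract background and take the area under each curve. BV-2 groups may need over ten hours to diverge.
4. In each of at least three independent experiments, I will compute T/V, C/V and T/C, then build confidence intervals from the log ratios. I will also test each antibody's vehicle-normalized dose slope against zero.
5. I will say "increases uptake" only if the T/V interval sits above 1, adding "specifically" only if T/C does too. Should T/C pass alone, stimulation is unproven, and C/V will show whether the control fell. All three go on my slide.

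A positive result should weaken with Fc blockade and disappear with unrelated membranes as cargo. Cytochalasin D only establishes internalization, because it stops basal uptake too. I will also blot lysates for CNPase with both controls, recalculating C/V because an early lysate may miss later suppression.

The evidence for suppression comes from a single laboratory and product, so I cannot borrow a correction factor. If our control differs from vehicle, I will try another nonbinding IgM. If it matches, both fold changes will agree.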